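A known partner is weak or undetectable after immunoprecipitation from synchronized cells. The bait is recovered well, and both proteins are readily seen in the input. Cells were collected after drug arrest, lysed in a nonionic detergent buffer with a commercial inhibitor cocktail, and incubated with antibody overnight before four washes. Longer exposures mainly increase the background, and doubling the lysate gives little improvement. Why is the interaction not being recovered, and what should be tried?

The likeliest cause is loss of a phosphorylation-dependent interaction during the overnight incubation. Many commercial cocktails inhibit only proteases, so check yours and add 10 mM sodium fluoride, 20 mM beta-glycerophosphate and 1 mM vanadate, plus microcystin or okadaic acid for mitotic extracts.

The complex may also simply be dissociating. Use fresh, concentrated lysate, bind for one to two hours at 4 °C and wash three times quickly in 100 to 150 mM salt with 0.1% NP-40. Comparing short and overnight incubations, each with and without phosphatase inhibitors, separates these causes.

If neither helps, pull down the partner or use another epitope, since the antibody may compete for binding, and confirm that your arrest gives the stage when they interact. The fallback is crosslinking cells with 1 mM DSP before lysis.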